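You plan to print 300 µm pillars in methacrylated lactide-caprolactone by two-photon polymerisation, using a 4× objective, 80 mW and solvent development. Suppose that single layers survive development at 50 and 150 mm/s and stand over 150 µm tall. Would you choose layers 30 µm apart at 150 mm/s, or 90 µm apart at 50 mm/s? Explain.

Model answer: Underexposure at the faster speed is the obvious worry, but single layers survive it.

The slower option assumes that pieces which overlap will hold together. Yet a piece's outline doesn't show where it is strong, and joints between weak edges can give way during washing. Here, probably only the core of each elongated voxel crosslinks well. At 90 µm, expect short, bent or missing pillars despite the overlap.

Choose 30 µm at 150 mm/s. With this resin and objective, single-layer height overestimates usable spacing about fivefold, and neither slowing to 50 mm/s nor adding power makes up the difference. Confirm the choice on 100 × 100 × 300 µm blocks at spacings of 10–100 µm, developed like the pillars and imaged from the side. Keep the widest spacing that reliably gives intact blocks near design height, and recover time through scan speed.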